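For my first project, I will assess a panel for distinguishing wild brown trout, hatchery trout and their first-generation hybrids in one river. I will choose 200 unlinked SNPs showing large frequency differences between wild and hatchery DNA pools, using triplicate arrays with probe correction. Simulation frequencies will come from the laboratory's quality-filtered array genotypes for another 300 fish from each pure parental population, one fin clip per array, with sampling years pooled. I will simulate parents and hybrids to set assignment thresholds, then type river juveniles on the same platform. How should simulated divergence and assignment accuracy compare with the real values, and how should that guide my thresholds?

Choosing the largest differences from noisy pools will favour SNPs whose divergence was overestimated, even with triplicate arrays. However, your simulation frequencies come from different fish, so that exaggeration does not carry over. A SNP selected by luck will simply show its smaller, real difference when you genotype those individuals.

The new frequencies have sampling error of their own, but 600 allele copies per population give a standard error of at most 0.02 per frequency, or 0.03 per difference. Taking 0.3 as an illustrative true difference, this adds about 0.0008 to a squared difference of 0.09, inflating divergence by roughly one percent. Genotyping error should matter little too, since quality-filtered array calls are typically wrong less than one percent of the time, and your references and juveniles share a platform.

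With the same illustrative difference at 200 unlinked SNPs, a fish's estimated hatchery ancestry has a standard deviation of about 0.08 or less. The three classes centre on 0, 0.5 and 1, so the midpoints between them lie about three standard deviations from each centre. A one percent inflation of divergence would barely alter the overlap.

Pooling years could conceal drift between cohorts. Yet even an effective population size of 50 gives frequency changes of only about 0.05 per generation. These run in different directions across loci, shifting mean estimated ancestry by roughly 0.01, which is small beside the 0.25 distance to a boundary even after several generations.

You should therefore expect simulated divergence and accuracy to be close to the real values for your three classes, with little risk of meaningful optimism, although divergence will probably be lower than the pools suggested. Go ahead and set the thresholds from your simulations at the misassignment rate you can accept, without an extra correction.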